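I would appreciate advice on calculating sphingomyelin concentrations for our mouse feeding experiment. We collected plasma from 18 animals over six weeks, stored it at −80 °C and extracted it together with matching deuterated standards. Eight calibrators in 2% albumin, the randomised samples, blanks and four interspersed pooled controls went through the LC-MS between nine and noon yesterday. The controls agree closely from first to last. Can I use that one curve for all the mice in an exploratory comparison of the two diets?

Yes, use your one curve. A single calibration becomes risky when injections stretch across several plates or days, because a sphingolipid's ratio to even its own deuterated standard can drift. Such runs need a curve per plate, with each sample read from the nearest. Your injections took three hours on one instrument, so every sample already has a nearby curve, and your steady controls support that. The six weeks of collection have no bearing on the calibration slope.

Fit the calibrators as R = a + bC, with R the area ratio, C the concentration and weights of 1/C. Check that r² is above 0.99 and that at least six of the eight come back within 25% of their nominal values. Since albumin serves as an analyte-free matrix, calculate each mouse's result as C = (R − a)/b, allowing for any dilution.

Confirm that the blanks are clean and the samples lie within the calibrated range. Then report the controls' coefficient of variation and compare the diets as planned. You need no extra curves or drift correction.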